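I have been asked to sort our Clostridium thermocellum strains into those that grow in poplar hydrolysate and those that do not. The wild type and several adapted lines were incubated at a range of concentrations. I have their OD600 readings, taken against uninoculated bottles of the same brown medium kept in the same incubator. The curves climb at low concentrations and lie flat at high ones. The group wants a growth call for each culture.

I cannot call the flat ones yet. This organism, adapted or not, can lighten poplar hydrolysate enough to read below an uninoculated blank, so fading could be cancelling modest growth. Each culture needs its own blank.

I will repeat those cultures, sampling from inoculation onward. I will read each sample against water, centrifuge it, and subtract its clear supernatant's reading. A rise in that difference beyond replicate noise counts as growth. The correction has had little validation, so I will check flat cases with cell counts. Until then, I will mark them "growth unresolved."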